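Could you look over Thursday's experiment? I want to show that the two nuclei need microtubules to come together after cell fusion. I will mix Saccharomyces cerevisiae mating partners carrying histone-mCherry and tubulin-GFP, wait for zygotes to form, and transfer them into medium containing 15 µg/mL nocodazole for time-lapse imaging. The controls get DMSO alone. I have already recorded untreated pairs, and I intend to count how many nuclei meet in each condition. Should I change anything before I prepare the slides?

Keep your dose. Hundreds of micromolar can be necessary when a filamentous fungus such as Podospora is filmed just after mounting, because its bundles withstand yeast doses. Your cells are budding yeast, and 15 µg/mL, about 50 µM, is their standard treatment, so there is no reason to start higher. Dilute the drug freshly, match the DMSO, and count nuclear meetings over whole movies. Dose requirements vary between labs, so check in your GFP channel that the microtubules have disappeared, and then compare the two groups as planned.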